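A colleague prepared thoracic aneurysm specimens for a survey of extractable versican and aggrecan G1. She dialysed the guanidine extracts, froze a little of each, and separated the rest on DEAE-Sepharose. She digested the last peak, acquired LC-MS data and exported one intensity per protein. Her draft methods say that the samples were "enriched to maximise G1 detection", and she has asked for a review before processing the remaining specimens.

Most people would begin with the last peak too, since it is rich in proteoglycans. For G1 in this tissue, however, the frozen extracts should give the stronger signal.

Late elution depends on glycosaminoglycan chains. Proteolysis in the aneurysm wall generates plentiful G1 fragments without them, and these emerge sooner. At equal loading, a peptide's signal changes by about f/p, the recovered share of molecules containing it divided by the recovered share of all protein. If she kept, hypothetically, 12% of the protein and 4% of the G1, the signal would fall to a third.

Overall proteoglycan enrichment is only around threefold and is uneven. G1 drops while G3 tends to increase, so her single value per protein could look unchanged.

She should proceed as follows.

1. Dialyse the next few extracts into 150 mM NaCl, pH 7.5, again reserving some.
2. Retain the flow-through and both peaks, at roughly 250–600 and 650–900 mM. Define their edges by absorbance at 280 nm and a dimethylmethylene blue assay.
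3. Give every sample the same deglycosylation, trypsin treatment and injection load.
4. Add up peptide intensities per 50 residues and draw log2(late/extract) over the domains. Gaps in the chain attachment regions are normal.
5. Test within-donor differences with repeated-measures ANOVA and Bonferroni correction.
6. Probe blots for versikine, which should favour the extract and early peak, and for large versican, biglycan and decorin, which should favour the late peak. This distinguishes fragment separation from column failure.
7. Report total extractable G1 from the extracts. List late-peak G1 and G3 separately, remembering that G3 need not come from intact molecules.

She should also delete the claim about maximising detection. Because the evidence is sparse and the G3 increase uncertain, any fold change she quotes must come from her own paired samples.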